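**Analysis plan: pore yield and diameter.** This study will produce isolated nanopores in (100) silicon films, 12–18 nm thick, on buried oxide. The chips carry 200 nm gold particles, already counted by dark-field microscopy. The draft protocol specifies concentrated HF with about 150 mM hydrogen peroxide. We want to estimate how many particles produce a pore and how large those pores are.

**Bath selection comes first.** We will lower the peroxide to about 20 mM while holding HF at 19 M. Although the draft meets the bulk criterion for straight pores, it lets large particles travel across thin films, cutting slits under 10 nm wide and up to micrometers long. Reporting their widths as diameters would badly understate the open area.

**Preparation.** We will freshly combine water, 49% HF and 30% H2O2 at 160:320:1 by volume, mask exposed backside oxide, and etch for about 60 seconds. Because skin contact can kill, we will use 10–20 µL drops and full HF precautions.

**Acceptance.** The peroxide setting rests on limited qualitative evidence, so a test chip must pass before measurements begin. We will search SEM fields several micrometers across. Slits will trigger a repeat with half the peroxide and unchanged HF. Occasional surface tracks will be tolerated where the oxide undercuts are circular.

**Outcomes.** Yield will equal circular undercuts, counted by differential interference contrast microscopy, divided by particles counted beforehand. Diameters will come from TEM.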